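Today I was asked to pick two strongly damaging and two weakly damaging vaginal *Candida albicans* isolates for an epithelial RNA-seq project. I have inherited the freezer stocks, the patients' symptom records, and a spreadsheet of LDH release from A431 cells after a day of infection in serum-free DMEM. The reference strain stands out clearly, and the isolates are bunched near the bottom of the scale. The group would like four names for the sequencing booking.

I could sort the column and take the extremes, but I might just be sorting noise. Cells are injured by hyphae making candidalysin, and serum-free DMEM gives most vaginal isolates little hyphal growth. The reference is an unusually strong filament former, so its signal does not reassure me.

I need a fresh ranking in RPMI-1640. After starving confluent cells overnight in RPMI, I will use the serum-free, phenol red-free formulation for both the medium change and the inoculum. Each well gets one yeast for every hundred cells, followed by 24 hours at 37°C in 5% CO₂. My LDH score will be 100 × (isolate − uninfected)/(reference − uninfected), calculated within each plate. Scores around 10–30 would be ordinary.

A small pilot should tell me whether hyphae appear, uninfected cells cope, and isolates clear background. I will then choose four that stay high or low across independent runs.

Symptoms and hyphal counts predict damage too unreliably to offer a shortcut. Measuring IL-8 in DMEM probably won't help either, since it also depends on candidalysin. The booking should wait.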